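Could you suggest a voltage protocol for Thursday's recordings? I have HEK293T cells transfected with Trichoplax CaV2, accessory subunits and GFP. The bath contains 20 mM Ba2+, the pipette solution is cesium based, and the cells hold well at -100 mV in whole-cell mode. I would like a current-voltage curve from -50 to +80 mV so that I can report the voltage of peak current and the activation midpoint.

Put a 50 ms prepulse to -200 mV immediately before every test step. Ba2+ currents through this channel shrink with successive pulses, even with 60 s rests at -100 mV. A plain ascending series therefore under-reads its later steps, probably pulling both of your values negative. The prepulse stops that decay.

Program each sweep as follows.

1. Record a short baseline at -100 mV.
2. Step to -200 mV for 50 ms.
3. Go directly to the test voltage for long enough to reach the peak, trying 200 ms first.
4. Return to -100 mV for 30 s. Shorten this rest only if repeated responses stay constant.

Before collecting curves, repeat a step to +10 mV with and without the prepulse, and plot peak amplitude against pulse number. The prepulse series should be flat. If it still falls, there is probably another cause.

Watch the leak, because -200 mV can stress seals. These settings work, although the mechanism is unknown and they have not been shown to be optimal.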